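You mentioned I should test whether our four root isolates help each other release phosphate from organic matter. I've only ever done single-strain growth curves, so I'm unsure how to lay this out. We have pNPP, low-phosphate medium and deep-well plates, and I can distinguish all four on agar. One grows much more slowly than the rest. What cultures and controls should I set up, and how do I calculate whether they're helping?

Grow each isolate alone and in combination, then test whether the mixtures have more phosphatase activity than their members predict. I'd set up:

- Four monocultures, six pairs and the full community, adding the four trios if you can manage the plating.
- Monocultures at half and quarter inoculum, matching each strain's starting density in the pairs and full community.
- Uninoculated medium as a blank and contamination check.

Use three or four independent precultures per strain, starting the slow one early. Wash in low-phosphate medium and inoculate at a total OD600 of 0.02, split equally among members. Shake 0.6 mL per 2 mL well under a breathable seal at your usual temperature. Harvest separate plates at 24, 48 and 96 hours, and count each colony type, waiting long enough for the slow one to appear.

Assay whole culture, since much phosphatase is cell-bound. Incubate with 5 mM pNPP in phosphate-free buffer at your medium's pH for 15 to 60 minutes, checking linearity. Stop with NaOH, spin and read at 405 nm against p-nitrophenol standards. Include no-cell and no-substrate blanks.

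Make these comparisons at each time point:

- For overall benefit, divide mixture activity by the summed activities of the monocultures at matching inocula. This is conservative, because each monoculture has its nutrients to itself. Beating the best full-inoculum monoculture is also good evidence.
- To separate growth from stimulation in promising mixtures, grow each member alone to final densities spanning its counts alone and mixed. Try varying inoculum or a growth supplement, keeping phosphorus and harvest time fixed. Plot activity against CFU, read off each strain's activity at its count in the mixture, and add these up. Observed divided by expected above 1 suggests stimulation, allowing for error in the curves. Only multiply counts by monoculture activity per CFU if the plots are proportional. Enzyme output can plateau with density, and if yours does, that shortcut makes an outcompeted strain look stimulated and a rescued slow grower look inhibited.

Calculate log ratios for each replicate and check whether their confidence interval excludes zero. The counts also show who benefits: compare each strain with its matching monoculture.

pNPP only measures enzyme potential, so retest promising mixtures with your organic material as the sole phosphorus source. Measure growth as well as free phosphate by molybdenum blue, because cells may take up everything they release.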